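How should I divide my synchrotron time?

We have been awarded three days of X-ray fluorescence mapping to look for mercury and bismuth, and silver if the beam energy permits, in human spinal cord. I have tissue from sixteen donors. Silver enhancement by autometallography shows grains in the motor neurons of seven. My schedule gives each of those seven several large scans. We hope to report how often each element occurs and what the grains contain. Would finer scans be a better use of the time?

Scan smaller areas and cover all sixteen donors. X-ray fluorescence, like laser ablation ICP-MS, detects an element whatever it is bound to. Your stain requires reactive inorganic deposits, so the nine clear cords could contain readily measurable metal in other forms. Omitting them would build that blind spot into your frequencies.

Match each scan to the same anterior horn on an adjacent stained section, and include a positive staining control. Assess the spectra against blanks and nearby tissue without knowing which donors had grains. Then publish the full two-by-two table, including the scan-positive share of those nine with a binomial interval. Don't discard grains because a scan is empty, as they may mark deposits below the beamline's limit.

For the locus ceruleus, a provisional expectation is metal in half or more of stain-negative people, chiefly silver. Another region and instrument could behave quite differently, which your table will show.

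An element overlapping the grains is still just a candidate. Pretreat another section with potassium cyanide, under approved handling rules, before developing it. If grains no longer form, silver is supported. If they do, suspect mercury or bismuth.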